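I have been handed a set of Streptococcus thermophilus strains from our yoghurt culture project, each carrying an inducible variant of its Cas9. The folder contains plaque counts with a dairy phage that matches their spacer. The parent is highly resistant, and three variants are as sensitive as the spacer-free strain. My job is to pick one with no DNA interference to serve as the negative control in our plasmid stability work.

Those counts tell me about phage protection, but repeated infection could conceal activity that would still remove plasmids. I need transformation efficiencies. I will induce before preparing competent cells, then introduce empty, target and escape-mutant plasmids separately, in three independent batches. My score is log10(empty/target), minus the spacer-free score, and escape must match empty. I will choose a variant whose confidence interval includes zero and excludes 0.5, a working margin. The evidence for better sensitivity is slim and comes from E. coli, so I will try a known weakened variant in both assays.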